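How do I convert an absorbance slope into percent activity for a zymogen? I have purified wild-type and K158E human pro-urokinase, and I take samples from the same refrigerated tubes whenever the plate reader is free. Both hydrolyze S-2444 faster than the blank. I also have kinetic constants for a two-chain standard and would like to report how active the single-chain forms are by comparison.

Rates from stored pro-urokinase include any two-chain enzyme formed in the tube, and a percent or two will overwhelm an intrinsic activity of a few tenths of a percent. This applies to K158E too. Although it resists plasmin, urokinase appears able to cut after the substituted glutamate.

The conversion is f = v / [kcat × E × S / (KM + S)]. Here v is the blank-corrected rate in concentration per second, E is total enzyme, and S is substrate. Use your standard's constants, which should be near 8.5 per second and 44 µM, and multiply f by 100.

For that number to describe the zymogen, purify fresh protein and keep it in pH 7.4 PBS containing 10 mM benzamidine. Just before each session, exchange one portion into inhibitor-free buffer by size exclusion. Read it straight away and throw out the remainder.

Plot f from the day of purification onward, because the mutant evidence is thin and lasting protection has not been established. An increase beyond replicate error calls for new protein, even with clean gels.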